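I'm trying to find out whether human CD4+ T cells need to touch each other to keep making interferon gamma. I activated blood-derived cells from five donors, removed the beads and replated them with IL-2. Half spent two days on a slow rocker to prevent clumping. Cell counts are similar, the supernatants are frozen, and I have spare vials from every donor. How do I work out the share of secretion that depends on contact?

Assigning the whole rocked-versus-static gap to contact could overstate its direct role. Rocking can itself lower CD25 and ICAM-1 on preactivated cells despite IL-2 and normal growth, and less activated cells generally secrete less interferon gamma.

Thaw your spare vials and establish that baseline first. Split each donor's activated culture into matching plates with the same volume and density. Stain both markers then and at 48 hours, when you collect new supernatants. Read intensity over all live singlets, because percent positive can miss dimming.

Compute log2(rocked intensity / static intensity) per donor and marker. I would predict values below zero, although support is limited and other labs' findings are mixed, so your own staining must decide. Check also that the rocked wells have fewer clumps and equally viable cells.

If the markers drop, report the secretion difference as a joint effect of motion, contact and activation. To probe contact separately, block LFA-1 in static wells and measure the cytokine and both markers against an isotype control.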